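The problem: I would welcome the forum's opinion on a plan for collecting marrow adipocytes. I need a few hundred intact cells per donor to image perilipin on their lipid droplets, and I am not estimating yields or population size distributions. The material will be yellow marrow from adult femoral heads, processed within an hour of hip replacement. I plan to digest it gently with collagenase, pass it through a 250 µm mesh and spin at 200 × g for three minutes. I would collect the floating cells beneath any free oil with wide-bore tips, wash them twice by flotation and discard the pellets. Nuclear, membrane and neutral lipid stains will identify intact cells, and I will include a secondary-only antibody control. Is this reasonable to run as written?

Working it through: Collagenase digestion and flotation come from work on soft white fat, where the cells can be freed from their matrix and carry enough lipid to float. Does that hold in a femoral head? Adult yellow marrow consists largely of adipocytes with a single large droplet, so buoyancy should behave the same way. Trabecular bone may trap some cells, but fragments will be caught on the mesh or sink, and you need only a few hundred cells from a rich source.

Discarding the pellets gives me a moment's pause, since small or lipid-poor adipocytes could go with them, while the largest may rupture. That would distort a yield or a size distribution, but you are measuring neither. The mesh should not be limiting either. Human marrow adipocytes are, as a matter of general knowledge, usually well below 250 µm across, and a brief spin at 200 × g with wide-bore handling is suitably gentle.

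The more relevant danger is mistaking a free droplet for a cell. Surgery and digestion release fat, and a droplet from a broken adipocyte can keep its perilipin coat and look convincing. But you collect beneath the oil, wash twice, and identify cells by nucleus and membrane as well as lipid. Those stains should also distinguish a small marrow cell stuck to a bare droplet, because its membrane would not enclose the fat.

Could the perilipin be lost before you see it? It sits inside the cell, out of reach of collagenase while the membrane is intact, and processing within an hour leaves little time for deterioration. A false rim from autofluorescence or nonspecific secondary binding would appear in your secondary-only control.

Some donors will probably give oilier preparations than others, but none of these possibilities seriously threatens the modest number of intact cells you need or the observation you want to make. I am quite confident that the method carries over to this material. Run it as written.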